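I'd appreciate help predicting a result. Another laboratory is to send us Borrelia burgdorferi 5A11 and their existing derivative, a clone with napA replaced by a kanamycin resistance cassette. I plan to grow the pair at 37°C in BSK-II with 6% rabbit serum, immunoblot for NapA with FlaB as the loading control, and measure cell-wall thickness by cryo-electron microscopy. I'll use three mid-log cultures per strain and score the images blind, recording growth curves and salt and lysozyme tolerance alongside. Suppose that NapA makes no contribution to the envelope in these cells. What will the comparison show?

Let's ask what else could separate these strains if NapA does nothing for the envelope. The mutant has been transformed, cloned and passaged, so it could carry stray mutations or, more likely in Borrelia, have lost plasmids. To mislead us, though, a change must measurably alter the wall. The core peptidoglycan machinery is chromosomal, the readily lost plasmids matter mainly in ticks and mammals, and a chance mutation affecting wall thickness is unlikely.

Next we have the cassette. Its enzyme modifies aminoglycosides and leaves peptidoglycan alone, and nothing given suggests an effect on neighbouring wall genes. Kanamycin could stress the mutant if added to its cultures alone, but our stated medium contains none. Rabbit serum, temperature and freezing for microscopy act on both strains alike.

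So we expect a NapA band in 5A11 and none in the mutant, with comparable FlaB, and essentially the same wall thickness, salt tolerance and lysozyme tolerance. Growth should also be similar in this rich medium, although a role for NapA outside the envelope could shift it modestly.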